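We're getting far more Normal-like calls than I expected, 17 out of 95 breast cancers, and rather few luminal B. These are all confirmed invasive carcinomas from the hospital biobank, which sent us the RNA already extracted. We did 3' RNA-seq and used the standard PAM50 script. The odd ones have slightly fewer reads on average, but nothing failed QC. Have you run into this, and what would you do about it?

This is a well-known pattern, usually from low tumour content. Normal tissue dilutes the proliferation signal, hiding luminal B tumours.

- Ask the biobank for the cellularity of the pieces actually extracted, and check ADIPOQ, PLIN1, KRT5 and KRT14. High expression with low proliferation supports normal tissue admixture, so request macrodissected material.
- Check centring, especially if cellularity is good. Use log CPM without gene length correction for 3' data, and take medians from an ER-balanced subset of your cohort. If borderline calls flip between subsets, recentre each gene on the unweighted average of its means within each preliminary subtype, using the whole cohort, and classify again. This steadies calls but won't fix low tumour content.
- Confirm that all 50 genes are matched and detected. Downsample some good libraries, and sequence deeper only if they turn Normal-like.

If you can't get better material, report the low-cellularity cases as unclassifiable and use ER, PR, HER2 and Ki67 instead. Taking the second-best centroid tends to overcall luminal A.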